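A missing band on an antibody blot seems to say that gut tissue contains no curli, a bacterial fiber. But the fibers must first be broken up with acid, and a treatment sufficient for cultured bacteria can leave them intact in tissue, possibly shielded by debris. A negative means little unless the reagent got to its target.

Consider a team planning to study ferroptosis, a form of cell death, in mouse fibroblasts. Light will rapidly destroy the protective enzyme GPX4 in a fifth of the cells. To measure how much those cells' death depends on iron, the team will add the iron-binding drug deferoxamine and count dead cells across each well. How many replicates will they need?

Before any statistics, look at the journey the drug must make. An agent stopped short gives too small an effect, and repetition only makes that error more precise. Deferoxamine stands in for the acid here, and the cell membrane for the debris. In human HeLa cells triggered this way, it can halt the spread of death to neighbors yet fail to save the triggered cells, probably because their iron lies inside. Whole-well counts would make that look like partial rescue. And whereas curli yields to repeated acid, hours of extra deferoxamine exposure need not help.

Laboratories report mixed results, and for fibroblasts this is only a suspicion. The team should check with a pilot comparing deferoxamine against 100 µM 2,2′-bipyridyl, an iron binder that passes through membranes, present from 30–60 minutes before illumination. They should confirm that unlit cells tolerate it, count triggered cells and neighbors separately, and calculate replicates from the triggered cells' response across independent cultures.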